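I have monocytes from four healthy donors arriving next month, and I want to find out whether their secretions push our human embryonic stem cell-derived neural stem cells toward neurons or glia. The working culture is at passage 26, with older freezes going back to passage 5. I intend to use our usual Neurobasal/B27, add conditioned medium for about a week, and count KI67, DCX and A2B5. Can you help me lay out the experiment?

Thaw passage 5, use it before passage 10, and make KnockOut DMEM/F-12 with 2% B27 your main assay medium. These choices matter most. Neurobasal/B27 can let proliferation drop while concealing differentiation, giving you a convincing false negative. By passage 26, you could also lose the glial response and about a third of the neuronal one.

Condition serum-free StemPro neural medium with one million monocytes per millilitre for 48 hours, then check viability. Avoid Neurobasal/B27 here because monocytes survive less well in it, and avoid RPMI with 10% serum because it suppresses differentiation by itself.

Treat for eight days at 5%, 12.5% and 25%, with identically incubated cell-free medium at each dose. Run Neurobasal/B27 recipient wells alongside, using the same batches, and include a known inducer in both bases.

Model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment) + (1 | donor), and examine the interactions. These settings rest on limited work in a single line, so the parallel wells will show whether they suit yours.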